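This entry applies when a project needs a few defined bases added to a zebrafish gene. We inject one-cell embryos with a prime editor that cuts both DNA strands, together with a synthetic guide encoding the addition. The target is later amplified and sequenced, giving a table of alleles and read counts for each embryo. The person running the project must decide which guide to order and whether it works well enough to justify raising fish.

Use a pegRNA with a short homology arm, and judge it by exact insertions as a share of all reads. Expect several times more exact insertions than from an armless springRNA. The arm probably anneals to set the second junction, which end joining often repairs imprecisely.

1. After the scaffold, place about 13 nt of homology template, the reverse complement of the insert, and a 10–13 nt primer-binding site. The template and binding site are reverse complements of the PAM-containing strand immediately downstream and upstream of the cut, respectively. Start short, because longer extensions can lower yield.
2. Budget no extra exact insertions for an abasic spacer. It suppresses scaffold copying, but in embryos those faulty alleles do not detectably become correct ones, despite the benefit in cultured human cells.
3. Order end-protected synthetic guides to resist degradation, and incubate injected embryos at 32°C.
4. Deliver the editor as mRNA for 3-bp inserts, since it gives similar yield to ribonucleoprotein with fewer indels. Try ribonucleoprotein first for longer inserts, where it may do better.
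5. Sequence about ten embryos individually per design, because injections vary. Count exact, imprecise-insertion, indel-only and unedited reads.
6. Calculate yield as exact reads divided by all reads, and precision as exact reads divided by edited reads. Choose guides and animal numbers by yield. Precision can rise merely because faulty edits become rarer.
7. Measure germline transmission separately and sequence offspring, since embryo reads do not establish what an adult will pass on.

If avoiding indels matters most, use the nickase PE2 and accept that it usually inserts less efficiently. A springRNA may still suit a long insert by keeping the guide short, though yield may be low. The evidence covers few loci and cannot exclude a modest spacer benefit, so pilot every new target.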